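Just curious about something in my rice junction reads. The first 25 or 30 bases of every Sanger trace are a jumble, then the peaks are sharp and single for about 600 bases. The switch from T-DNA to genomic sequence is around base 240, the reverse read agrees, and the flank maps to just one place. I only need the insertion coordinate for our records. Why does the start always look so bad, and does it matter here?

That messy start is normal for Sanger sequencing, and it doesn't matter here. The first bases are read from the shortest fragments, which migrate irregularly in the capillary because the dye has a large effect on their mobility. They are also partly lost during cleanup, so the basecaller has weak, unevenly spaced peaks to work with.

Your junction at base 240 is well inside the clean sequence, the reverse read agrees and the flank maps uniquely, so trim the start and record the coordinate.

Note the assembly and version, the chromosome, which T-DNA border you sequenced and its orientation. If a few bases at the junction match both T-DNA and rice, say which side you assigned them to. Small deletions are common at insertion sites, so the coordinate describes that border, and the other may differ slightly.

If you ever need to read something near the start, put the primer about 100 bases back from it.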